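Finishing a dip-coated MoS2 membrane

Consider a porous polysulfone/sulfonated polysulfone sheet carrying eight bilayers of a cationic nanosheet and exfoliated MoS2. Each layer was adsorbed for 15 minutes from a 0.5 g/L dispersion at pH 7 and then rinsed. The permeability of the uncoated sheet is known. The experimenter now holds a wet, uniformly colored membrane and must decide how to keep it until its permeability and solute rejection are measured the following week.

Immediate immersion seems the safe choice, since water loss restacks MoS2 and collapses support pores. Yet a freshly assembled film may be poorly anchored, and in water it can come away as a thin brown skin. The membrane should therefore be dried partially, for 10 minutes at 60 °C, and immersed afterward. The likely benefit is closer contact between film and support. Complete drying must be avoided because it destroys the support's permeability.

The price is modest. A film built with cationic nanosheets matched in size to the MoS2 loses roughly a fifth of its permeability, nearly all attributable to the support. Films built with free polymer lose more.

Because the adhesion evidence is visual and limited to one support and one treatment, the procedure should be verified locally. Soak treated and untreated pieces, and adopt the mildest drying that prevents shedding. Determine permeability, volume/(area × time × pressure), with and without drying for both coated and bare sheets; extra loss in the coated sheet suggests restacking. Finally, compare steady-state rejection of a neutral solute before and after storage.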